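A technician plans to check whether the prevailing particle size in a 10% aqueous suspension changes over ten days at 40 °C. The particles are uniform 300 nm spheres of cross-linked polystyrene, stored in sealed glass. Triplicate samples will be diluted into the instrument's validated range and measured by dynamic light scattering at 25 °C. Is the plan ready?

Multiple scattering is the obvious worry at this concentration, but the dilution removes it.

The plan also relies on an average, which can overlook a minority that behaves differently. Concentrated drug nanocrystals, particularly fine ones kept warm, can produce needles while Z-average and polydispersity look acceptable, so they need microscopy before being called stable. The probable route is that small crystals dissolve and feed larger ones.

Cross-linked polystyrene cannot dissolve in water and recrystallise, and sizing the prevailing population of uniform spheres is what light scattering does well. The plan can run as written. Measure the triplicates on days zero and ten, and compare the change in Z-average with the scatter between replicates.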